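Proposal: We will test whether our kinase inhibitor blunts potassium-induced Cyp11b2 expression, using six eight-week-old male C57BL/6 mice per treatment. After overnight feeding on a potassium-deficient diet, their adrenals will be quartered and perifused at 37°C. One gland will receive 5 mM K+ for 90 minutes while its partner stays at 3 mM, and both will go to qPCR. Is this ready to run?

Review: The design measures the loss of a response, yet takes for granted that isolated tissue from these particular donors will produce it. An organ can respond in the body and fail to do so outside it, and donors that look alike physiologically may differ once it is removed. If the stimulus does nothing, a potent inhibitor and an inert one give the same result.

Here the donors are male. Both sexes raise aldosterone on a high-potassium diet, but under your conditions male fragments show no detectable Cyp11b2 induction. The evidence is limited and the reason unknown. Still, you should expect about 1.0-fold in both arms, and you could discard a useful compound without having tested it.

Please order females, whose fragments roughly double the transcript after 90 minutes at 5 mM. Keep the overnight diet, below 0.02% potassium, since it belongs to the working protocol, although its necessity is untested. Add a group given 10 nM tacrolimus, which should abolish induction. Before using any of your inhibitor, run a vehicle-only pilot in the females, and proceed once the stimulated gland's normalized Ct falls about one cycle below its partner's.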